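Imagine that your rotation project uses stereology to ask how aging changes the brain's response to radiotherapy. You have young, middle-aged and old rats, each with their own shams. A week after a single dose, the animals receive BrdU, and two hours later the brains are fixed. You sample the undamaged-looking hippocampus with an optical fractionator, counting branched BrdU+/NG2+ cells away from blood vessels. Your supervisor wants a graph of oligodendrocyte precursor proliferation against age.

Dividing microglia can label for NG2, and most hold on to their branches. They take up BrdU as well, so your careful sampling may be estimating two populations added together. In young adults, expect something like eight times more dividing microglia a week after 10 Gy. You cannot assume equal contamination across treatments or ages.

What should you do? Put Iba1 in the same stain as BrdU and NG2. CD68 will overlook too many microglia. Step through each nucleus on the confocal, about half a micrometer at a time, and ask which label surrounds it. If Iba1 does, call it a microglial cell or macrophage, even with bright NG2. Your presumptive precursors are the nonvascular NG2+/Iba1− cells, and extra sections should show PDGFRα in nearly all of them.

The overlap is poorly quantified, so measure the Iba1+ fraction of BrdU+/NG2+ cells yourself, and call it c. At each age, multiply the pooled fold change by (1 − c_treated)/(1 − c_sham). Then graph both dividing populations per cubic millimeter, region by region.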